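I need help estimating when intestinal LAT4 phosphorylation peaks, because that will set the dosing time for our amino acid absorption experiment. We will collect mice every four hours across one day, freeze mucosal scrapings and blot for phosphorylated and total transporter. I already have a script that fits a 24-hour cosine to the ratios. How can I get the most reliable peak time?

LAT4 can degrade so badly in scraped mucosa that its band ratios cannot support any fitted peak. Digestive proteases reaching broken cells are the likely cause, so fix collection first. Wash the opened intestine thoroughly, rotate it for 30 minutes in calcium- and magnesium-free PBS with 2 mM EDTA, and invert in fresh PBS to free intact villi before lysis. Stay at 0–4°C with protease and phosphatase inhibitors. Daily phosphorylation changes remain visible, but drift is uncertain, so standardize handling times. Confirm full-length LAT4 in a pilot, then collect and fit.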